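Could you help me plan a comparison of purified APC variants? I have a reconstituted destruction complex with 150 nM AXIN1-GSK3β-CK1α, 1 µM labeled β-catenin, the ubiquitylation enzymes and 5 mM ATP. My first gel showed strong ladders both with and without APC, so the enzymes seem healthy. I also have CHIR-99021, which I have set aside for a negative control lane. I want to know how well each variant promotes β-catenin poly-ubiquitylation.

Put that CHIR-99021 in every comparison tube, including the no-APC reference. Your strong ladder without APC suggests that AXIN1 and its kinases already do much of the work, which will make variants resemble each other. At 5 mM ATP, low-micromolar inhibitor only slows GSK3, and it suppresses the reaction more when APC is missing. A modest APC effect can grow to roughly sixfold.

1. Titrate 0 to 20 µM inhibitor with and without wild-type APC. Match the DMSO, add ATP last, and sample at 15, 30 and 60 minutes.
2. Measure f, the share of each lane's β-catenin signal above the di-ubiquitylated band.
3. Pick the condition that maximizes f(wild type)/f(no APC) while leaving a measurable baseline and unused substrate. Try 5 µM and 30 minutes first, but trust your pilot, since evidence for that optimum is thin.
4. Test all variants under that condition in three independent experiments, reporting [f(variant) − f(no APC)]/[f(wild type) − f(no APC)].

For a true negative control, substitute kinase-dead GSK3β or leave out the AXIN1-kinase complex.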